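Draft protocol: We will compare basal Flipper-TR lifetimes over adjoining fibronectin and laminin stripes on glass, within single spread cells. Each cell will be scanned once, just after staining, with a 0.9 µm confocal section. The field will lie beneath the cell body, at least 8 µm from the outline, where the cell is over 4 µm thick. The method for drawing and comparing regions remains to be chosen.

Comments: Cumulative light damage is the obvious worry, but each cell receives only one scan.

The plan also assigns everything in an optical slice to one surface, which misleads when something adjacent is included. Phage stuck outside a cell get counted as internal for much that reason. With this probe on glass, the outer 1–2 µm reads high regardless of protrusion, probably because unadhered membrane, about 0.25 ns higher, shares the slice. Protrusion gradients must therefore be measured beyond that rim or against another edge.

Such mixing requires the upper surface to approach the focal plane. Here it lies several section thicknesses away, and the field contains no edge, so plain region averages will serve.

1. Focus on the basal membrane.
2. Draw equal regions over the two coatings.
3. Fit each region's lifetime with identical settings.
4. Report the paired difference for each cell.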